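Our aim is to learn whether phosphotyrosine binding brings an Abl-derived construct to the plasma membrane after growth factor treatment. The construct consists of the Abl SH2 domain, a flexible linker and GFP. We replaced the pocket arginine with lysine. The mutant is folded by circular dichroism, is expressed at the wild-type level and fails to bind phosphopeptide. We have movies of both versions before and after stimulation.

Pocket mutations become ambiguous when the SH2 domain also activates an adjoining kinase domain, because they may disturb that contact. This construct contains no catalytic domain, and the readout is location, so the usual comparison is appropriate and no interface mapping is needed.

We will subtract background, calculate each cell's membrane-to-cytoplasm fluorescence ratio, and compare its change after stimulation between constructs, treating independent transfections as replicates. With folding, expression and loss of binding confirmed, we will attribute reduced recruitment of the mutant to lost phosphotyrosine binding.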